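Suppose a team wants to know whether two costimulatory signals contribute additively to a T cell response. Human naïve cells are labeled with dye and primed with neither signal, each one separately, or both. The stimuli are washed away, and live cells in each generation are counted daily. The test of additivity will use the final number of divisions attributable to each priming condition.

The test needs final division numbers, which only cells surviving to late times can supply.

A founder dividing i times yields 2^i descendants, so N_i observed cells represent C_i = N_i/2^i founders. Their mean division number is m = Σ(i × C_i)/ΣC_i. If a fraction s survives equally across generations, s cancels from m, but sampling error grows roughly as 1/√s. Unequal death adds bias. The additivity contrast, m(both) − m(first) − m(second) + m(neither), inherits errors from all four peak values.

Secreted IL-2 must be blocked to isolate priming, yet blockade alone drives s toward zero. We therefore need to raise s while holding m fixed. Combining 31.6 U/mL IL-2 with 5 µg/mL MQ1-17H12 anti-IL-2 and 1 µg/mL basiliximab after washing does this, even at roughly three times neutralizing capacity. Calculate the contrast from those wells.

That last step is empirical, comes from one laboratory and cannot be assumed without CD25 blockade. For each priming condition, especially the weakest, confirm higher late ΣC_i than with antibodies alone, with similar m and Myc decline wherever counts allow. Reduce IL-2 if m rises.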